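A dark gap in fluorescent gelatin, edged with bright wrinkles, may be a tear. Cancer cells are scored for digesting this coating, but some rip it off the glass, probably by pulling harder, and the gaps get counted as digestion. In general, physical loss of a layer can pass for biological activity.

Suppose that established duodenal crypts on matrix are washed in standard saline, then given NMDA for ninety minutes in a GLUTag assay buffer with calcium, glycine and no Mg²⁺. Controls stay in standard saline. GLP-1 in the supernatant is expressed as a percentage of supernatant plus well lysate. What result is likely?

The calculation assumes that a layer stays put under changed conditions, but adhesion adequate for controls may fail under treatment.

- The gelatin corresponds to the crypts.
- Harder pulling corresponds to the new buffer, although this probably weakens the grip instead of adding force.
- False digestion corresponds to false secretion, since losing half the lysate turns 5% into about 9.5%.

Expect an apparent rise that could occur without any receptor effect.

Remember that established crypts can detach rapidly in Mg²⁺-free buffer, although it contains calcium and suits GLUTag cells. Integrins probably need the missing ion, but the evidence is thin. Use 1.2 mM Mg²⁺ in every wash and stimulation. Before lowering it, take spare wells through the whole assay at 0.6, 0.3 and 0.1 mM, and accept only a level that preserves crypt counts and control secretion.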